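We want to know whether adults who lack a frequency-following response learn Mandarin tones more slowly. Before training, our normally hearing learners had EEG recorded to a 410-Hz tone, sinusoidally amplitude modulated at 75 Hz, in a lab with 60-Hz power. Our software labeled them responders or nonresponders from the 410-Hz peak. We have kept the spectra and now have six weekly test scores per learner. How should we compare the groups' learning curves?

Rebuild the groups first. Your stimulus has sidebands at 335 and 485 Hz, both off the mains harmonics, and some "nonresponders" may phase lock detectably only there. That is compatible with normal hearing, and mislabeling them would distort your comparison.

For all learners, calculate power at 335, 410 and 485 Hz relative to the mean of 20 uncontaminated neighboring bins. Any ratio over 4.54, which allows for three tests, makes a responder. Label the rest "not detected." If enough remain, fit a mixed model of scores with a group-by-week interaction and learner as a random effect.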